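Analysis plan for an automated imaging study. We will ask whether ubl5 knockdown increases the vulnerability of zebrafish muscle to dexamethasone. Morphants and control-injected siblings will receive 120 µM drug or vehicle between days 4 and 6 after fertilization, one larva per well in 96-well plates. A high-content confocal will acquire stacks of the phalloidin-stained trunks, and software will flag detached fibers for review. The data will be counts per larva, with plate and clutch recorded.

Primary endpoint. We will measure detachment after a closing hour at 39 °C. Larvae fixed directly after this course have induced atrophy genes but generally have intact-looking fibers, and automated imaging cannot count detachments that have not occurred. With heat, treated wild types develop mild detachment and ubl5 morphants develop more.

Allocation. Both injection groups will be randomized to drug or vehicle, and to heated or unheated plates. Every plate will carry all four injection and treatment combinations, and each temperature will have replicate plates. No plate will be warmed above rearing temperature before dosing.

Challenge. At the end of exposure, heated plates will spend 1 hour at 39 °C, verified with a probe in a spare well. Matched plates will remain at 28.5 °C. Larvae will be awake, and we will check that morphants and controls swim comparably in the wells. Fixation and staining will follow promptly.

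Scoring. A reviewer blind to group will confirm each flagged fiber by its recoil from a somite boundary, inspecting unflagged images as well. The same somites will be scored in every larva.

Comparison. For each injection group, we will calculate from the mean counts:

D = (heated drug − heated vehicle) − (unheated drug − unheated vehicle).

D is the drug-dependent detachment added by heat. We will compare it between morphants and controls, with confidence intervals that account for clutch and plate.

Contingencies. Damage in heated, vehicle-treated control larvae will trigger a repeat with a shorter challenge. Absence of detachment throughout will trigger measurement of fbxo32 and trim63a induction in unheated siblings.

Reporting. Whether heating separates groups better than direct fixation is unsettled, so unheated counts will be shown in full. We will attribute the damage neither to swimming nor to direct thermal injury, and will report the primary result as susceptibility to detachment under heat challenge.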